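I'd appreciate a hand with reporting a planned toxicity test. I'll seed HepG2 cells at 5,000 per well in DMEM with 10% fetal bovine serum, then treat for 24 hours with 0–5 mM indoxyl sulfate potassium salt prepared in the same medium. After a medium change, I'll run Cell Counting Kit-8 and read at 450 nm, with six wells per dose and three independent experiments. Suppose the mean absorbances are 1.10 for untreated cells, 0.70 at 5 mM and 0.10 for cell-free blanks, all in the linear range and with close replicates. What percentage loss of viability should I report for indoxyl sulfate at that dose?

The salt brings potassium along with the indoxyl sulfate, so your top dose raises it from about 5 to 10 mM and adds roughly 10 mOsm/kg. For that to explain your result, HepG2 cells would have to be very sensitive to a modest potassium rise and an osmotic change of about 3%. That is unlikely over 24 hours. A 5 mM potassium chloride control would confirm this, but I wouldn't expect it to change your number.

Direct interference with the WST-8 reagent is also unlikely to matter, because your medium change removes nearly all the compound before the assay. The signal does reflect both cell number and reducing activity, so it cannot separate cell death from slower growth or reduced metabolism.

Subtracting the blank gives (0.70 − 0.10)/(1.10 − 0.10) = 0.60, so report a 40% loss of viability as measured by CCK-8. You could write, "Indoxyl sulfate potassium salt (5 mM, 24 hours, in medium containing 10% serum) reduced HepG2 viability to 60% of the untreated control in the CCK-8 assay." Give the variation across your three experiments, and avoid describing this as 40% of cells killed.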